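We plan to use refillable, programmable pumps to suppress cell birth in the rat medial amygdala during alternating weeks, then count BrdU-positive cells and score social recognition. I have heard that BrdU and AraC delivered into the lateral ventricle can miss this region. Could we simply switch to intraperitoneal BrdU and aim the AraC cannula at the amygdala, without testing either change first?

You can adopt the injections, but the local AraC needs testing. The reason follows from what goes into a count.

1. Let N be the number of new cells that a region would hold without AraC, and f the fraction that you label and detect. The expected vehicle count is V = N × f.

2. Let k be the fraction that AraC eliminates. Assuming that f is equal in both groups, the treated count is A = N × f × (1 − k).

3. Divide and rearrange to get k = 1 − (A ÷ V), using group means. This is informative only when V is comfortably above zero.

4. In rats, ventricular BrdU yields few or no labeled cells laterally, so that condition fails. Ventricular AraC also leaves medial amygdala counts about unchanged. Limited spread from the ventricles is the likely explanation, though it is unproven. A different pump schedule would need its own check.

5. To obtain a usable V, inject every group with BrdU at 50–200 mg/kg intraperitoneally once daily throughout the treatment window. Choose the lowest dose that gives reliable counts without impairing growth. This route works in the medial amygdala and is your best bet, although its advantage has not been shown side by side. Because f remains unknown, the counts are relative.

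6. Nothing in that labeling step makes k larger. Local infusion is the first thing to try, but its success has to be measured. Give injected BrdU to a few AraC and vehicle rats at your intended age, dose, schedule and duration, and calculate k in the amygdala.

7. Include ventricular AraC and vehicle animals, with a periventricular region as the positive control. If counts fall nowhere, examine the pumps, dose and sample size.

Switch to injected BrdU now, and hold the social recognition cohort until local AraC demonstrably lowers the amygdala count.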